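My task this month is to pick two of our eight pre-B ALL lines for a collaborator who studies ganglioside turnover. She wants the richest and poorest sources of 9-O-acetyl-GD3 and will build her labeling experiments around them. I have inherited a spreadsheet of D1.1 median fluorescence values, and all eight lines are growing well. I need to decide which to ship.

Sorting the spreadsheet could give her the wrong pair. D1.1 recognizes a glycan, and proteins may display similar sugars, so each value could include an unknown protein contribution. I'll rank the lines by mass spectrometry or thin-layer immuno-overlay of lipid extracts from equal cell numbers, keeping alkali out to preserve the acetyl group.

She also needs to know what else D1.1 sees. Protein-bound 9-O-acetyl sialic acid can come through a Western intact, and I anticipate a crowded lane, with a band around 100 kDa attributed to sialylated nucleolin and another around 75 kDa. That picture depends largely on a single line, so I must check ours.

First I'll make extracts in 1% Triton X-100, pH 7.4, and probe side-by-side strips with D1.1, anti-nucleolin and esterase-inactive hemagglutinin-esterase Fc, which reports 9-O-acetyl sialic acid.

Next I'll load Cancer antennarius lectin in buffer with 50 mM calcium chloride, release bound material with 200 mM citrate, and blot the starting, unbound and eluted fractions. Plenty of reactive protein, including much nucleolin, will probably escape capture. I can't assume every band is O-acetylated.

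Sialidase treatment of the eluate should then erase the 100 kDa band and bring nucleolin down to roughly 75 kDa. A doublet there will probably still bind D1.1, either through resistant sialic acids or without needing any. Resistance is plausible because Clostridium perfringens sialidase prefers α2,3 linkages and O-acetylation may inhibit it.

The link between D1.1 and nucleolin is only circumstantial, so I'll immunoprecipitate the protein and blot it with D1.1. Unexplained bands will go for mass spectrometry.

Finally, matched strips will get active 9-O-acetylesterase, inactive enzyme or buffer. If only active enzyme abolishes Fc probe binding, the protein is O-acetylated. D1.1 needs its own set, as its dependence on that group here remains untested.

I'll ship the pair chosen by lipid content and enclose the blots.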